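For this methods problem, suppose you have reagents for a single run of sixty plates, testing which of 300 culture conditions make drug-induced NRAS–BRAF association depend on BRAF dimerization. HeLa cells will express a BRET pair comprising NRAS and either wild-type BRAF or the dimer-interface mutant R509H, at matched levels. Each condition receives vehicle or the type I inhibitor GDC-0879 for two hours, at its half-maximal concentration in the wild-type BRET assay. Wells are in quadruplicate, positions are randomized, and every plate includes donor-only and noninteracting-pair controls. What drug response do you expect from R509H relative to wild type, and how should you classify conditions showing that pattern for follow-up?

My first expectation is that R509H will show a smaller drug-induced BRET increase than wild type, and it is tempting to call any such condition dimerization-dependent. Matched expression, randomization and the plate controls deal with abundance, position and background. But that label also requires the same dose to occupy both proteins equally, and I have only calibrated it on wild type.

GDC-0879 favours the αC-in kinase conformation, which dimerization also stabilizes. If drug binding promotes dimerization, thermodynamic coupling means that dimerization promotes drug binding. R509H could therefore need more drug, yet associate with NRAS perfectly well once occupied, for instance because binding releases autoinhibition within a monomer.

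Would that matter here? On a simple binding curve, an illustrative tenfold potency loss takes the response from 50% to 9% of an unchanged maximum. That would look like near-complete dependence. Nor can I treat it as a constant offset, since conditions that alter drug availability or basal dimerization would move the two proteins along their curves and change the gap. Quadruplicates would only measure this ambiguity precisely.

I need to distinguish a shifted curve from a lower plateau within this one run. The design uses 4,800 experimental wells, and four treatments in duplicate would use the same number. I can accept noisier individual points in exchange for that distinction, so I would run vehicle, the original dose and two high doses, perhaps 30 and 100 times higher, solubility permitting. Those multiples are guesses, so agreement between the top two must establish the plateau.

I expect a weaker R509H response at the original dose in many conditions, but that alone carries a serious risk of false dependence calls. I would classify conditions where high doses restore the response as potency shifts, and those still rising as unresolved. Only conditions where R509H plateaus clearly below a responsive wild type should advance as candidates for dimerization-dependent association.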